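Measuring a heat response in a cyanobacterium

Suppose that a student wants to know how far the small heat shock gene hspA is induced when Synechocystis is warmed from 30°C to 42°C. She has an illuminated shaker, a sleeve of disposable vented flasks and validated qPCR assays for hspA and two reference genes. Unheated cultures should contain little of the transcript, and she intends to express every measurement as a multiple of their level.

A hasty fold change would treat the unheated level as a property of the organism, although it might partly reflect the flask. Certain plastics can activate a temperature-regulated gene in the cold: in *Rhodococcus equi*, they can reduce an apparent vapA response of a hundredfold or more to a few fold. Support for this is limited, and whether hspA behaves similarly must be tested.

The student should establish her baseline in glass, precultures included, with three independent cultures at each temperature. Beside the unheated set, she should grow cultures in several disposable flasks per lot, matching volume, shaking, light and growth phase.

Each gene's relative quantity is its measured amplification factor raised to the power (unheated glass Cq − sample Cq). The hspA quantity is then divided by the geometric mean of the reference quantities.

An acceptable lot gives a value of one, within replicate variation. That verdict covers only the lot tested, because even nominally identical plasticware can differ. Changing supplier or polymer does not replace the comparison.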